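A bat ecologist would naturally assume that an animal about to fly is warm, and score torpor against its skin temperature at that moment. At cold sites, however, skin can stay cool even at departure. The benchmark sinks, and torpor goes uncounted. Any measurement judged against a sinking benchmark will look higher than it should.

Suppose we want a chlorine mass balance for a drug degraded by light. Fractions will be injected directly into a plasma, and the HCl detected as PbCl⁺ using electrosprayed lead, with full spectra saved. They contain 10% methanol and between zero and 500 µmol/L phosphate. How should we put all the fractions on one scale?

You might choose the lead reagent ions as your benchmark. Phosphate drags them down, as cold does the departure temperature, while PbCl⁺ falls much less. Dividing would credit the richest fractions with about 30% too much chlorine, perhaps concealing a missing product.

With lead, reagent depletion is about three times the true signal loss, probably because phosphate makes PbH₂PO₄⁺, which can still ionize HCl. Aqueous formation constants help you spot such chloride-selective metals. The ecologist can use warm readings from elsewhere in the record, but you need extra injections. Measure one chlorine standard across your phosphate range, divide each fraction's signal by the proportion retained at its level, and confirm by spike recovery.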